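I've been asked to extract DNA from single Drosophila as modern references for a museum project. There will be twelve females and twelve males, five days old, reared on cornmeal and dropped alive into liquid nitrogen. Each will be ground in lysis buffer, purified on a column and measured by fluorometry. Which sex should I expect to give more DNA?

My instinct is to predict yield from body size, which assumes that large and small bodies keep their DNA equally well. That can fail when they dry slowly after death, possibly because the larger ones rot for longer. Among old pinned flies, a 1 mg male can give a good genome while a heavier female gives a weak one. Reports are mixed, so with pinned material I would check the ranking in a pilot run.

But such a reversal needs time for dead tissue to decay. These flies go from life to liquid nitrogen to lysis buffer, and both sexes freeze within seconds. What each fly contained is what reaches the tube.

Starting tissue is therefore a fair guide. I expect more DNA from the females, with their larger bodies and active ovaries, and I'll use the standard extraction for all twenty-four.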